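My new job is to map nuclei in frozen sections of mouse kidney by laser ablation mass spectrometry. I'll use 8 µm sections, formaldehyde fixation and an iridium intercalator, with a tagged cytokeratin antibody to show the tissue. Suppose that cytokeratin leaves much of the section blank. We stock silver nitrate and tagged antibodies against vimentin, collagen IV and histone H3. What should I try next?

A general metal stain looks like the quickest rescue, but it would go onto tissue already holding another stain. Having a free mass channel only tells me that I can detect the newcomer. Two stains may still collect in the same particles, so that repairing one image damages the other.

Here I would be risking the iridium map to improve its backdrop. Deposits could appear as extra nuclei and make sparse regions seem more cellular.

In paraffin sections of fixed cells, silver nitrate after an iridium intercalator can form flakes of both metals, even at 10 µM. With the mechanism unknown, I can only suspect the same in frozen kidney, but I have an alternative that avoids the question.

I'll keep silver off and add vimentin and collagen IV. I'll scale each structural channel from its 0.5th to its 99.5th percentile, clip to between zero and one, and average the good ones. Only if silver proves essential will I compare spare sections given iridium alone, silver alone and both, starting near 10 µM. I'll wash with water before silver, though that isn't a demonstrated cure. To accept the combination, I would need to see no flakes and a preserved nuclear pattern that follows histone H3.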